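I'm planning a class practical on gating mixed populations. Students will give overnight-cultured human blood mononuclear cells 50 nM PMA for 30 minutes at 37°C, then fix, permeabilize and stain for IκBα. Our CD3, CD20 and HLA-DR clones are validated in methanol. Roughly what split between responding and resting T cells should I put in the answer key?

Losing lineage stains in methanol is the usual fear, but your clones have already passed that test. I'm more interested in your expectation that an incomplete stimulus will give an incomplete response at an early step. A cell may need two signals to finish a job, yet only one to start a given pathway. T cells need ionomycin with PMA for full cytokine production, whereas IκBα loss probably needs only protein kinase C driving IκB kinase. A key showing two populations would therefore undercount responders and penalize students who did everything correctly.

Write that PMA alone shifts essentially all T cells, and all B cells too, toward low IκBα, with no robust change in monocytes. Have students overlay each lineage on its own vehicle control, and pilot the shift size, since a peak that moves as a whole can still overlap vehicle. For a contrast between responders and nonresponders, have them compare lineages, adding a tube of 100 ng/mL ultrapure LPS, which moves the monocytes and leaves the lymphocytes in place.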